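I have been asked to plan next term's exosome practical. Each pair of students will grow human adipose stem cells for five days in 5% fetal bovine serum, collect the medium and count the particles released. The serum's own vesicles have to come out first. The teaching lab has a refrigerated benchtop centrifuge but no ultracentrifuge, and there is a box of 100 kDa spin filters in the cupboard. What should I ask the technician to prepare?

I should ask for serum depleted with polyethylene glycol (PEG). The technician adds 25 mL of 50% w/v PEG 6000 to 100 mL of serum, leaves it overnight at 4°C and spins it at 1,500 × g for 30 minutes. The sterile-filtered supernatant goes into medium at 5%.

Those spin filters are tempting, but they take nearly nine tenths of the protein out with the vesicles. Adipose stem cells grow poorly in 5% filtrate, and the students would have fewer particles to count. PEG clears about as much background, roughly 95%, leaves around four times the protein and supports all five days of growth.

I need a rehearsal with the class's serum lot, comparing untreated, filtered and PEG-treated portions. Since the PEG medium holds only 4% original serum, I will match the others to that. On day five I will count cells, which reveals slowing that viability misses, and count particles against cell-free medium. Any functional exercise gets a PEG-only control. Should the rehearsal fail, I will borrow ultracentrifuge time elsewhere. Today I am ordering PEG 6000.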